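Defatted albumin sounds like the cleaner, better template for growing fluorescent gold clusters. It actually gives slightly dimmer ones, because the fatty acids removed in processing help emission, probably by making the clusters' surroundings stiffer or less polar.

Plasmid DNA invites a similar mistake. Empty vector from an endotoxin-free kit can slow mouse tumours, yet largely stops doing so after detergent extraction, which probably removes an immune stimulant. In each case, purification changes performance while the ingredient's name stays put.

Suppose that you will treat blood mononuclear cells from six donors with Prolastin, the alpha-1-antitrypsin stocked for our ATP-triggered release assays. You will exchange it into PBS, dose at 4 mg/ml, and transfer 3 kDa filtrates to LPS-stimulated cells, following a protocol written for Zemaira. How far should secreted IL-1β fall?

This plan assumes that two purification routes yield interchangeable protein, although each can leave its own chemical mark. The counterpart of defatting or extraction is the reducing step in Zemaira's manufacture. Here the mark is probably on the protein itself, so further cleanup is no remedy, and overlooking it would make a sound protocol seem broken.

Expect little or no fall. Suppression tracks free Cys232 thiol, abundant in Zemaira and scarce in Prolastin. Success against ATP is misleading, because that assay favours oxidized protein. Before adopting any effect size:

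1. Measure free thiols fluorimetrically in each lot after buffer exchange.
2. Divide blank-corrected thiol molarity by protein molarity, about 77 µM at 4 mg/ml.
3. Pilot your lot against a known active one within donors, using 1 µg/ml LPS for six hours.
4. If yours is inactive, keep it as a comparator and plan around thiol-rich material.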